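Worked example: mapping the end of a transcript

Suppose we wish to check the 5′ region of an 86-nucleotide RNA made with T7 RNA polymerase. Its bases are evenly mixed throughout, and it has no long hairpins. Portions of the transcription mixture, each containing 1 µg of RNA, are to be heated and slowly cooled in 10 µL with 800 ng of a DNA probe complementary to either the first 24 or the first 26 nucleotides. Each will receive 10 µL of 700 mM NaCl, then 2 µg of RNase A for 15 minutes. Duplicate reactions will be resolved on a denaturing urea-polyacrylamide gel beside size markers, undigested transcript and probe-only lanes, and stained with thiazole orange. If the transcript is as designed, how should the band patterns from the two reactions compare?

I make this roughly 36 pmol of RNA and 100 pmol of probe, enough to cover every 5′ end. The salt ends up near 350 mM, stabilising the hybrid and restricting RNase A largely to single strands. Carried-over magnesium can nick hot RNA, but brief heating should leave most of so short a target intact.

RNase A cuts only after C and U, so I expect it to trim back to the first accessible pyrimidine. With mixed bases, that usually leaves just a few extra nucleotides. Both fragments could end at the same place if positions 25 and 26 are purines, which the designed sequence will reveal.

Thiazole orange also stains the DNA probe, which will run near the protected RNA. The probe-only lanes identify it, and RNA generally runs somewhat slower than DNA of equal length.

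Finally, urea does not reliably inactivate RNase A, which could attack the fragment once its probe melts off. Prompt, hot denaturation limits that opportunity, though I would use proteinase K and SDS as the stop to be secure.

I expect both reactions to lose the 86-nucleotide band and show a protected RNA of about 24 or 26 nucleotides, plus any short overhang, alongside excess probe. The longer probe should give the slightly slower band, typically by about two nucleotides, with the exact spacing set by the nearby pyrimidines. The remaining RNA should become fragments too small to show clearly.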